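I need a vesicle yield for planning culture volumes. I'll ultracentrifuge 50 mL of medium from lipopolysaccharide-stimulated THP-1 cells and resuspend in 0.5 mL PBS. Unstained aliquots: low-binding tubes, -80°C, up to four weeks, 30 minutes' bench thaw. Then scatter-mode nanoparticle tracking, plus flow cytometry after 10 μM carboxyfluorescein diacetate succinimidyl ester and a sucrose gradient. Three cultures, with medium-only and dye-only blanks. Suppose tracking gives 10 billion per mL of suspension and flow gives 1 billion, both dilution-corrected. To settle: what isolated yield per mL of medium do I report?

Going from 50 mL to 0.5 mL concentrates your material 100-fold, so the readings correspond to 10⁸ tracked particles and 10⁷ fluorescent events per mL of medium. If your culture volumes later proved wrong despite clean blanks, I would look for something that happens only when cell-derived material is present.

Storage is one such step, because a blank has no vesicles to lose. Freezing in PBS can rupture or aggregate vesicles, and some stick to the tube, affecting both measurements. However, you have low-binding tubes, a reasonably concentrated suspension, at most four weeks at −80°C and a single short thaw. My rough expectation is a shift of tens of percent, which a planning margin covers, rather than an order of magnitude. If your experiments also use thawed aliquots, that loss is already included in the relevant yield.

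The other blind spot is cell-derived protein aggregates and debris, which pellet with vesicles and scatter light but are absent from medium alone. They would have to make up 90% of the particles to explain your gap by themselves. Some will be present, but the gap needs no such explanation: the flow sample loses material in the gradient, and small or weakly labelled vesicles fall below its threshold. A tenfold difference between these methods is plausible for an ordinary preparation and does not measure purity.

Provided the blanks are negligible, report an isolated yield of about 1 × 10⁸ particles per mL of conditioned medium, measured by tracking after one freeze-thaw, or 5 × 10⁹ per 50 mL culture. Give the flow result separately as 1 × 10⁷ detectable labelled vesicles per mL of medium after the gradient, or 5 × 10⁸ per culture. Plan from the first figure for work using the resuspended pellet, and from the second for work needing gradient-purified flow events.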